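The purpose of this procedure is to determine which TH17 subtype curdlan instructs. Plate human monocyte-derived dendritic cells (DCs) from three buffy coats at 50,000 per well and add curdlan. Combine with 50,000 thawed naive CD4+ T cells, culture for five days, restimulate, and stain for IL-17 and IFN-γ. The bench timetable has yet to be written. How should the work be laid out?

Between "add curdlan" and "combine" lies an unspecified wait, during which the stimulated cells keep developing. Whenever a cell's output changes with time, choosing when its partner arrives also chooses the first message that partner gets, and first messages can have lasting effects.

These DCs need many hours after dectin-1 engagement to activate TGF-β, which curbs IFN-γ. An operator who does everything in one day will get mainly double-positive TH17 cells, probably for want of that signal. One who waits two days will get mainly IFN-γ-negative ones. Since the wait can reverse the subtype credited to curdlan, make it an explicit variable.

1. Stimulate portions of each donor's DCs 48 h and 3 h before adding T cells, and leave a third portion unstimulated.
2. Track active TGF-β with reporter cells, including at mixing.
3. Supplement a second set of 3 h co-cultures with active TGF-β1 at 20 ng/ml. They should come to resemble the 48 h set if the explanation holds.
4. For each priming time, record total IL-17+ frequency and double positives divided by all IL-17+ cells.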